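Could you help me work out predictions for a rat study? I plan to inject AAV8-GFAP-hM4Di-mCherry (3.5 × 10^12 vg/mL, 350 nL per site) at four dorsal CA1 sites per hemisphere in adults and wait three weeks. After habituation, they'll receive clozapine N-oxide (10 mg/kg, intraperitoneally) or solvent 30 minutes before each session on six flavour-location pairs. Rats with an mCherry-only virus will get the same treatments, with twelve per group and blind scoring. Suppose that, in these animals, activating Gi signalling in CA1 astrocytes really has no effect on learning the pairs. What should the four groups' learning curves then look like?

Your readout is how well a rat chooses the location cued by a flavour, which depends on hippocampal neurons but also on appetite, smell and movement. If astrocytic Gi signalling does nothing to learning, a drug effect would have to come through one of those other routes.

The route your mCherry controls cannot capture is hM4Di expression in neurons. GFAP promoters are not perfectly specific, and inhibiting CA1 neurons could impair learning only in the hM4Di plus drug group, mimicking an astrocyte effect. That would probably require functional receptor levels in a substantial share of dorsal CA1 neurons. Your dose is about 1.2 × 10^9 genomes per site, which is moderate, and AAV8-GFAP in adult hippocampus normally labels predominantly astrocytes. Here the promoter also drives the receptor directly, without a recombinase to turn trace leakage into full expression. I would expect sparse, weak neuronal expression that is unlikely to shift the curves. Co-staining mCherry with NeuN and an astrocyte marker during your placement histology will check this.

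The other consideration is that 10 mg/kg clozapine N-oxide is a high dose, and rats convert some to clozapine, which could slow them or reduce motivation. A mild effect is plausible, particularly on latency, but it should occur equally with both viruses, so your design already separates it from a receptor effect.

I would therefore predict four essentially overlapping curves, starting near chance and rising gradually over sessions at similar rates to similar plateaus. If the drug has an effect of its own, both drug groups should sit slightly below their solvent counterparts by about the same amount. In either case, the drug-versus-solvent difference should be the same for hM4Di and mCherry rats, with no virus-by-drug interaction in overall performance or learning rate.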